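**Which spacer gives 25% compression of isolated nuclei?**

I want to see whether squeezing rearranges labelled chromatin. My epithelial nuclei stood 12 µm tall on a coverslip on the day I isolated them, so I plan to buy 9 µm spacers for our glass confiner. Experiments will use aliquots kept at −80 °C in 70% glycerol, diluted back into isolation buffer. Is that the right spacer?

**Best answer:** Measure the height of your thawed nuclei before buying anything. Take calibrated stacks of at least 20 on glass, using your experimental buffer and timing, then set the gap to 0.75 times their typical height.

Washing out the glycerol may leave them about a third shorter than they started. Yours could stand near 8 µm, so a 9 µm gap would miss many entirely, making their chromatin look unresponsive. You would need about 6 µm instead. That shrinkage estimate is not established across cell lines, so let your own stacks decide.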